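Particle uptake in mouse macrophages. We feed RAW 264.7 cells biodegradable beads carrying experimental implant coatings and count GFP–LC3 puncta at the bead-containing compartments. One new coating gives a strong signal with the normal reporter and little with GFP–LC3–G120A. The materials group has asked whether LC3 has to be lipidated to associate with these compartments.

Answer this by testing both reporters in macrophages unable to lipidate LC3. Ordinary cells contain an invisible pool of lipidated LC3 that may outcompete G120A, so a mutant that looks inactive there can still be recruited in a knockout. Neither extra wells nor matched expression removes that pool.

1. Obtain an Atg5 knockout and its parental line. Blot both with and without chloroquine, which makes weak lipidation easier to see. The knockout must show no LC3-II.
2. Make four cultures by expressing each reporter separately in each line. This lets you compare the same protein with and without lipidated LC3 around it.
3. Divide each culture among vehicle, coated beads and two hours of starvation, for twelve groups. Starvation should raise puncta only with normal GFP–LC3 in the parent, confirming that the reagents behave properly.
4. For each culture, subtract puncta per cell with vehicle from puncta per cell with beads. Never borrow the parental baseline, because knockouts accumulate p62, which can gather unlipidated LC3 into aggregates.
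5. Stain the compartment membrane. Verify that knockouts still engulf beads and that puncta sit on that membrane, since failed uptake or nearby aggregates would mislead you.
6. Read the knockout results first. Recruitment of both reporters means lipidation is dispensable, although it may be preferred when available. Recruitment of neither, with intact compartments and only the normal reporter responding in the parent, supports a requirement. Recruitment of just the normal reporter calls for checking residual or ATG5-independent lipidation.
7. Wash out soluble protein with saponin and blot what remains, using a membrane protein as the loading control. Bead-dependent retention of endogenous LC3-I without LC3-II in knockouts supports association without lipidation. Retention in the parent too argues against a knockout artifact.

Masking has little documentation, competition remains untested, and these beads may well need lipidation. Until the knockout results are available, tell the materials group that the question is open.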